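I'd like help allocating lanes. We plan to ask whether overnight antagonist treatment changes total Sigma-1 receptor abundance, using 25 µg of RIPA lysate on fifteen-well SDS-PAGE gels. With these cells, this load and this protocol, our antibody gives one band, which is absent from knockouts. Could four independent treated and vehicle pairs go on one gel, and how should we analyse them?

Your lane budget rests on one reagent defining what gets counted. That becomes risky when it is taken outside its tested conditions, where it may recognise additional material. With this receptor, an antibody that looks clean after denaturation can give a strong top band on heavily loaded native gels, even from knockouts, and so inflate oligomer estimates.

You, however, will measure in exactly the denaturing conditions that your knockout validated, so the band can be read as receptor.

Eight samples and a ladder will fit comfortably. Put each pair side by side, image within the linear range and normalise the band to total lane protein. Then analyse the four treated-to-vehicle log ratios, reporting their mean and confidence interval.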